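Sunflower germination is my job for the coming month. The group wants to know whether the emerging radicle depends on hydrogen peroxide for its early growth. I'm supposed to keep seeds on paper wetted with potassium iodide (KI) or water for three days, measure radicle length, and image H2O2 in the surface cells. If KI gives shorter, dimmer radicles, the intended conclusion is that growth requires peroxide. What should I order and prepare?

I should stain for superoxide as well as H2O2, in both the KI and water groups. Short, dim radicles would show that growth and the peroxide signal fell together, but they would tell me nothing about another ROS moving at the same time.

KI does move superoxide staining in Arabidopsis. Petals treated day after day show more of it, though all that stands behind this is one probe's unquantified fluorescence. The picture changes with the lab, since ROS-overproducing mutant roots and pathogen-exposed roots show less. A healthy sunflower radicle matches none of those, so I can't borrow a direction or count on no change. Finding out costs me one more stain.

Here is my working order.

1. I'll raise both groups side by side at the dose and duration planned for the growth test, with several seedlings per group for each dye.
2. I'll make up both dyes in 50 mM PBS, pH 7.4, and use different radicles for each.
3. For superoxide, I'll allow 30 minutes in 40 µM dihydroethidium (DHE), then use the 514 nm line with a 520–600 nm window.
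4. For H2O2, I'll allow 30 minutes in 10 µM CM-H2DCFDA, do three PBS washes, then use the 488 nm line with a 500–570 nm window.
5. I'll keep laser power and gain the same across groups and measure the same epidermal zone in ImageJ. These are imperfectly specific oxidation readouts, so I'll give them as ratios to the water controls.
6. If DHE moves either way, I'll verify it with nitroblue tetrazolium and report both ROS changes. If only the peroxide signal drops, H2O2 loss becomes more believable, and I'll test it with another scavenger.

Today I'll order DHE and nitroblue tetrazolium along with the peroxide dye, double the seeds set aside for imaging, and strike "growth requires peroxide" from the outline as a conclusion KI alone could deliver.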